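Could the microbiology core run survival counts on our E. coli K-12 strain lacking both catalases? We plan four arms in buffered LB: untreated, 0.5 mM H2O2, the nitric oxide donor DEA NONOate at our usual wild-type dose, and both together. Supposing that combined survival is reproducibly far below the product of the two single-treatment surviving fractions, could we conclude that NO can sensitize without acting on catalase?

Your design carries a dose into a strain missing the target for which it was chosen. That can mislead when an agent has opposing actions, because those remaining may cancel and look like inactivity. With NO, sensitization through blocked respiration saturates early, while larger doses protect, possibly by binding iron. A catalase mutant can therefore appear unresponsive at the wild-type dose.

That error, however, arises in interpreting a negative result, and you are asking about a positive one. Protection might well reduce the extra killing, but it cannot create it, and your cells have no catalase to inhibit.

So yes, that outcome would establish a catalase-independent effect, with no donor titration needed. That outcome is unlikely at the wild-type dose, though, so we will add 0.06 mM donor with and without H2O2 to your four arms and report combined survival relative to the product of the single treatments.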